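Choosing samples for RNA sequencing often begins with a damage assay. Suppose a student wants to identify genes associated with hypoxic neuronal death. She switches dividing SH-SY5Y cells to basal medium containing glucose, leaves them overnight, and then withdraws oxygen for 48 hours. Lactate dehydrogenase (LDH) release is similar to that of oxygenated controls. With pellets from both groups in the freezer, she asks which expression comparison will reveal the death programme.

Sequencing these pellets would label the responses of surviving cells as a death programme. When glucose remains available, serum starvation can prevent most hypoxic injury in neuroblastoma cells, probably because resting cells make less protein and can meet their ATP needs through glycolysis.

The student should prepare new samples, omitting the overnight starvation. Just before exposure, she should feed them complete medium containing 10% fetal calf serum, gassed with 95% N₂/5% CO₂ for about 15 hours.

A pilot must precede sequencing, since the effect rests on one line and some non-neuronal tumour lines respond in the opposite way. She should cross serum presence with oxygen presence and read LDH at 24, 48 and 72 hours. Percent release is 100 × (sample − blank)/(maximum − blank), using cell-free medium and Triton-lysed wells for each condition.

Once she has reproducible partial injury, she can collect RNA before extensive lysis, alongside serum-matched normoxic controls. Parallel wells given 5 µg/mL cycloheximide should be protected if translation is driving the energy shortage.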